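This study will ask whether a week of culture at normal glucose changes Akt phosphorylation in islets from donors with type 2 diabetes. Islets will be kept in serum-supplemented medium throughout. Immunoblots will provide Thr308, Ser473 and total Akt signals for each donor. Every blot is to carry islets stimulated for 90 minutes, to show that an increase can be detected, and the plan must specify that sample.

The stimulated sample will be chosen by a preliminary comparison. In non-diabetic human islets cultured with serum, IGF-1 alone can leave phospho-Akt at baseline at 90 minutes, although adding the insulin sensitizer MSDC-0160 with it raises both sites. A flat IGF-1 lane would therefore establish neither assay failure nor a defect of diabetes. The cause is unknown, findings vary among laboratories, and the rescue is not established in diabetic islets, so we will test it in ours.

Islets from several donors will each be divided among vehicle, IGF-1, MSDC-0160 and both agents for 90 minutes. Pilot doses will be selected on increases at both Akt sites. We will calculate phospho-Akt divided by total Akt, and compare each ratio with the same donor's vehicle. LY294002 pretreatment will test whether any increase depends on PI3K.

Should neither IGF-1 treatment work, we will verify the ligand and blot in known responsive cells. We will specify IGF-1 alone if it responds reproducibly, and the combination if only the combination responds.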